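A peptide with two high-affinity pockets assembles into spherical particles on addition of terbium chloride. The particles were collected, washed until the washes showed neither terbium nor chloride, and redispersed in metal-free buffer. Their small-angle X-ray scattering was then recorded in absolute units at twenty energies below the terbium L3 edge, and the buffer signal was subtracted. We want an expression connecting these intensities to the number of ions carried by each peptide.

These particles were thoroughly washed and measured in metal-free buffer. Aggregates sitting in excess lanthanide can accumulate unbound salt, which inflates apparent binding unless modeled as its own phase. Here that reservoir has been removed, so the ordinary homogeneous sphere applies.

Let a hydrated particle contain n complexes per unit volume, each with x ions, Z electrons and volume v. Against water, its contrast is Δρ = n(Z − ρ_w·v), where ρ_w = 0.334 e/Å³. Its terbium density is m = xn.

Near the edge, each ion contributes an additional f′ + if″. A sphere of volume V and normalized amplitude F therefore scatters with amplitude

A = rₑVF[Δρ + m(f′ + if″)].

Taking the squared modulus and averaging over sizes, for N particles per volume, gives

I = P[Δρ² + 2f′Δρm + (f′² + f″²)m²], with P = rₑ²N⟨V²F²⟩.

The energy dependence thus yields I_S = Δρ²P, I_C = ΔρmP and I_R = m²P. Dividing cancels P and n:

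I_C/I_S = x/(Z − ρ_w·v).

Fit all three curves together, including the metal in Z and v and taking v from a plausible complex density. Report x = m/n directly as the bound ratio.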